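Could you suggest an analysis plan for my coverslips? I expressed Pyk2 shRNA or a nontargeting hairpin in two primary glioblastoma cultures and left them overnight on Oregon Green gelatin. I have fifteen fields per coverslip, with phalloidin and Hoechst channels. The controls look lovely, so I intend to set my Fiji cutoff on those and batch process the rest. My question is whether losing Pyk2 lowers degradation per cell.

Gelatin goes dark when torn away as well as when digested, and Pyk2-depleted cells can tear coatings that controls leave intact. Your batch run could therefore hide or reverse an inhibition.

First examine every condition's raw gelatin beside phalloidin, with labels hidden. Outline sharp gaps bordered by bright, bunched material, and exclude both gaps and folds from background estimation and measurement. Then use one cutoff and divide digested area by nuclei within the retained regions. Report torn area and excluded cells separately. Appearance is an unvalidated guide, so check doubtful gaps with GM6001, under which tears should persist.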